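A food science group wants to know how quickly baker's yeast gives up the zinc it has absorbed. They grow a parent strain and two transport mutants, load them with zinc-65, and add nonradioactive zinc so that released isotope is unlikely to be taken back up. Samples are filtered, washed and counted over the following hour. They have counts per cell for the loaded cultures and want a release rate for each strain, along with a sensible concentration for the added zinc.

Set the unlabeled chase well below each strain's inhibitory concentration, and interpret it against the total zinc the cells hold afterward. The reason follows from how the counts arise.

Let T be the tracer in the exportable pool, M the total zinc in that pool, and J the total export flux. Exporters treat the isotopes alike, so tracer leaves at J × T/M. Ignoring reuptake, the rate constant is k = J/M.

The chase also enters the cells, so dM/dt = influx − J. Once influx exceeds export capacity, M grows while J cannot keep pace, and k falls. Excess zinc may also inhibit the cells and reduce J. A tenfold stronger chase can therefore give slower label loss, even if total export has not fallen.

The procedure follows from this.

1. Measure the zinc concentration that halves growth (IC50) for every strain. Start near a tenth of it, keeping a large excess over the tracer.
2. Estimate continuing uptake. With tracer concentration L, chase concentration U and uptake constant Km, the fraction remaining is (Km + L)/(Km + L + U). If it is substantial, report a net rate. Run a parallel 100 µM EDTA chase to suppress uptake without adding zinc.
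3. Measure total cellular zinc by ICP-MS before and after each chase. Counts follow T and cannot reveal a rise in M.
4. Fit C(t) = C0 × exp(−kt) to the cell counts, giving an initial rate of k × C0. Compare k and the fraction retained with an unchased control, since a fitted C0 above the measured load inflates the rate.
5. Repeat at several doses. If label loss slows while total zinc soars, treat that dose as overload and use a lower one.

The support for this is narrow and comes from bacteria, and strains with ample export capacity may show no slowdown. The dose series will show whether it applies to these yeasts.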